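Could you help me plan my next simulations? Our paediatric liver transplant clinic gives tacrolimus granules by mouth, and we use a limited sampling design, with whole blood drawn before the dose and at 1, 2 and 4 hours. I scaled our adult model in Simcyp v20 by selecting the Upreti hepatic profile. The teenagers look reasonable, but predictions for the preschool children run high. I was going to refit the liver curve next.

Test the intestine before refitting. Upreti loads without intestinal CYP3A4 ontogeny, while Salem loads a maturing curve. The gut removes most absorbed tacrolimus, so understating its activity can inflate AUC about twofold.

Run both liver profiles against maturing, flat and Upreti gut curves, entered by hand, leaving CYP3A5 ontogeny alone. Read predicted Cmax at each observed peak time. Choose the pairing with predicted/observed ratios nearest one and the least age trend. Upreti in both organs is promising, but evidence is limited and mixed, so verify it in your patients, particularly for low trough predictions.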